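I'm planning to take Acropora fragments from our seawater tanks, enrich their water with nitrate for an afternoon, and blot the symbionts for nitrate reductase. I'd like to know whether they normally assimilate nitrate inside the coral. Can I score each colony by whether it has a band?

No. Undepleted corals can stay blank despite enrichment, and even cultured Breviolum minutum SSB01 growing on nitrate often lacks a clear band.

For a dependable blot control, deprive SSB01 of nitrogen for four days, feed it 500 μM nitrate in the light without ammonium, and sample after three and six hours. Corals respond differently. Nitrogen-depleted ones returned to natural seawater give a weaker, short-lived signal that extra nitrate doesn't reliably strengthen. To answer your question, measure nitrogen-15 nitrate incorporation in the symbionts of unstarved fragments.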